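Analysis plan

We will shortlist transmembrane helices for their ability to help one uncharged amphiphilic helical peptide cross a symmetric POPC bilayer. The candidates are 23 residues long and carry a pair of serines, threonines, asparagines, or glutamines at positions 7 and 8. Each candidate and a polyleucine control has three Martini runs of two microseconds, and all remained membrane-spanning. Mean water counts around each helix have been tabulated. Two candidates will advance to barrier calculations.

Polar residues near the midplane aid crossing by depleting lipid tails without bringing in water. When residue depth varies, hydration therefore misranks helices, and tail beads in a thin central slab must also be counted. Our candidates all use positions 7 and 8, so water penetration is an appropriate measure.

We will rank by mean water count minus the control's, compare the gaps with replica errors, and advance the two wettest. Because such proxies have a mixed record across laboratories, we will check that the calculated barriers follow the predicted order.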